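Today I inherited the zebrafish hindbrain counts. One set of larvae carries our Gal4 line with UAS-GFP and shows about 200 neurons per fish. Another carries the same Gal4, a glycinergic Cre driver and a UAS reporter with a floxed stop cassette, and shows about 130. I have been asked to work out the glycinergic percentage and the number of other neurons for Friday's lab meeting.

Above all, I need to score glycinergic identity in the Gal4, UAS-GFP larvae themselves. I will run in situ hybridisation for glyt2 and, for each fish, divide double-positive cells by all GFP cells. The GFP cells lacking glyt2 will give me the remainder.

It is tempting to announce 65% and 70 others, but that assumes the 130 sit inside the 200. The stop-cassette reporter is a different transgene in different fish, and it may reveal neurons that UAS-GFP never showed. In flies, such supposed subsets can total nearly double their parent. That evidence is slim, and I cannot transfer a correction to fish.

To check our intersection, I will compare cell positions, projections and brightness, and inspect Cre-negative siblings for leak. If we have drivers for the other transmitters, I will sum matched counts. An excess would mean overlap or outside cells, though a match would not prove nesting.

On Friday I will show both counts with genotype, spread and number of larvae. The percentage and remainder must wait for the staining.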